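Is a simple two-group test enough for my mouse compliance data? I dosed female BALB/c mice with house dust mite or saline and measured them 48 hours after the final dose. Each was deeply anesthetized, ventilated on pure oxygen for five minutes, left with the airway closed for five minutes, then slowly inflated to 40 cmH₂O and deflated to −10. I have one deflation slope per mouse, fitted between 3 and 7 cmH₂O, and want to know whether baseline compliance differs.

Most people would compare the group means with Welch's t test and give a confidence interval, and that is right here.

The time to worry is when compliance in this model comes from oscillometry or from partial loops that begin with air in the lungs. Those can read within several percent of controls while full-range compliance is about a third lower, so a null result would not show normality. Your oxygen and occlusion steps degassed the lungs, however, and you then swept the whole volume range. Your slopes are already the sensitive measurement, and you need no further maneuver.

Make the ordinary trace checks for leaks and incomplete gas absorption, plot each animal's value, and run the test with the mouse as the unit. Report the difference with its 95% interval, and express the deficit as 100 × (control mean − exposed mean)/control mean. Read that interval as you normally would, whichever way it comes out. Describe the maneuver in your methods, and leave any claim about remodeling to separate evidence such as histology.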